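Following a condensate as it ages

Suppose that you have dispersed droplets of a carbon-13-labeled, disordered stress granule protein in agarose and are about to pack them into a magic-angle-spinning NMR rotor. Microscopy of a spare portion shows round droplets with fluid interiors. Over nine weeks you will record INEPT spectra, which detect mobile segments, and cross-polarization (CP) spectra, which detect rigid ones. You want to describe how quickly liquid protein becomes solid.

Give each signal its own expected curve. CP can appear within hours, grow and level off. INEPT may dip slightly, then rise and sharpen for weeks, even after CP plateaus. A forced decay would therefore get the direction wrong.

The probable reason is that protein remaining liquid inside a solid shell tumbles faster. INEPT area is roughly proportional to N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are their transverse relaxation times. Faster motion lengthens T2, so less protein can give more signal.

Record both spectra immediately and repeatedly for two days, fitting their slopes separately. Then continue through week nine, allowing about 10% uncertainty between sessions. Track linewidths, measure both relaxation times, and divide each area by the exponential factor before comparing populations. Exclude proteolysis and dissolution with supernatant gels and microscopy of parallel samples.

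Evidence for this pattern is limited and laboratories disagree, so let your own measurements establish whether it occurs.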